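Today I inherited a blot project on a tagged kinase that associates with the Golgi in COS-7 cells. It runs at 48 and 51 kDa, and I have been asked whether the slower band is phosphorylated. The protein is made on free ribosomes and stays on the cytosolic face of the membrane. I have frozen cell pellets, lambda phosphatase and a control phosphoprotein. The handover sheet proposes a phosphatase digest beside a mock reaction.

Do I need anything more? With an N-glycoprotein, I would also test phosphatase after PNGase F, since such doublets can survive either enzyme and merge only with both. But this kinase stays in the cytosol and never meets the glycosylation machinery in the ER lumen. It has no N-glycans to remove, so the extra digest would add nothing.

I'll follow the sheet, running mock, phosphatase and phosphatase-plus-inhibitor reactions beside the control protein. If the upper band joins the lower with signal conserved, and inhibitors prevent that, I'll attribute the gap to phosphorylation.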